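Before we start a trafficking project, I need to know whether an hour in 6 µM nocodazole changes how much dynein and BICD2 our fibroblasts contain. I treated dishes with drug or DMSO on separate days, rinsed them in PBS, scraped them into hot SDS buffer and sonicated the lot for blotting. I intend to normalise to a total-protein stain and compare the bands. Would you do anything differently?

A rushed blot could mistake uneven loading for a change in abundance, but your total-protein stain covers that, and your plan is sound.

These particular proteins become hard to interpret when cytosol is washed away with detergent first. Nocodazole can then increase their bands, apparently because they move to the nuclear envelope and escape extraction. You dissolved entire cells and discarded no fraction, so a molecule contributes equally wherever it was sitting.

Run a dilution series of pooled lysate to find the linear range of each antibody and of the stain. Load equal protein within that range, keeping each day's drug and DMSO samples on the same membrane. Subtract local background from each band and divide by the total-protein signal in its lane. Calculate log2(drug/DMSO) for each day, then report the mean and its confidence interval.

Read a consistent shift as a change in cellular abundance. If the interval is narrow and spans zero, you can conclude that the treatment leaves the amounts essentially unchanged.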